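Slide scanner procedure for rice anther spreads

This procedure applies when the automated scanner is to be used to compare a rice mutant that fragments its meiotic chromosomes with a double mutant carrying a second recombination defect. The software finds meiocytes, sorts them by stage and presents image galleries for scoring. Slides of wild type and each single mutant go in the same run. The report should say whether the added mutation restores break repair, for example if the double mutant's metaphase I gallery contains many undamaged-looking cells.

1. Set the scanner to collect anaphase II as well as metaphase I to anaphase I. In Arabidopsis mnd1 dmc1 males, a large minority of first-division cells appear intact although almost all second-division cells carry fragments. Enlarging the early gallery cannot reveal such a discrepancy.
2. Confirm by eye that sisters have separated in the late gallery. Metaphase II images must be removed because their chromatids are still joined.
3. Mark fragments and chromatid links in all four genotypes. Leave uneven sets of whole chromosomes unmarked, because univalents segregate at random.
4. For each plant, divide fragmented cells by cells scored, separately for the two galleries. The Arabidopsis gap is not established in rice, and this comparison tests for it. A clear increase at anaphase II shows that the early gallery overstates rescue.
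5. Write the verdict from anaphase II. Clean cells indicate repair provided that breaks were made. When meiosis I improves but nearly all late cells are broken, enter "milder first division, repair still defective."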